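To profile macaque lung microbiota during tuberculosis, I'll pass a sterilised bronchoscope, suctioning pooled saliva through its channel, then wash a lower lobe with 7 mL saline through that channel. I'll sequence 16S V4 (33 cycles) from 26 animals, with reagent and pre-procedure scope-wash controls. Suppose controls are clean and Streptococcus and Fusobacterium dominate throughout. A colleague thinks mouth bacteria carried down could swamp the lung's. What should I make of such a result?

With clean controls and agreement across 26 animals, the natural reading is that these genera dominate the lung. That is biologically plausible, since mouth bacteria routinely reach the airways by microaspiration.

However, your lavage travels through a channel that has just carried saliva. Saliva holds roughly 100 million bacteria per millilitre, so one residual microlitre adds about 100,000 cells. That could match or greatly exceed the lung bacteria recovered in a 7 mL wash. Both genera are typical mouth residents, and repeating the procedure would contaminate every animal alike. Your controls cannot detect this, because neither encounters the saliva.

Your colleague's concern holds, and this result could not establish that either genus dominates the lung. Clear saliva with a separate catheter, avoid suction until the scope is wedged, and preferably sample through a protected catheter inside an endotracheal tube. Collect paired oral samples and a channel rinse after a sham passage to the larynx, then compare bacterial loads by 16S qPCR. Only signal clearly above that carryover should be attributed to the lung.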